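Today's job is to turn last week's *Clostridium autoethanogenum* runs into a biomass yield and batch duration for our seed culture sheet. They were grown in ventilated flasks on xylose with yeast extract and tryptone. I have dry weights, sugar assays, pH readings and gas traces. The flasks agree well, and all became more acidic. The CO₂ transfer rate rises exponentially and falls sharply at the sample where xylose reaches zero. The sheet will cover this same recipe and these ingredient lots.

The usual calculation divides biomass gained by sugar consumed and reads off the finishing time, and its weakness is that endpoints can conceal a metal shortage. *C. ljungdahlii* in standard yeast extract, tryptone and fructose broth finishes its sugar reliably, yet without about 20 µM added iron(II) it forfeits a third or more of its biomass and takes roughly double the time. The sign of that trouble is a long, flat or sagging metabolic rate while sugar is still available. Seeing one would send me to test iron before blaming pH.

My traces rise exponentially right to the point where xylose disappears. That is ordinary carbon exhaustion, so neither a missing metal nor the acid cut growth short, and I have no need for a supplement series.

I will subtract starting dry weight from final dry weight, divide by xylose consumed, and label the result as the apparent yield in this complex medium. Batch duration runs from inoculation to the sharp fall. Both go on the sheet with their standard deviations.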